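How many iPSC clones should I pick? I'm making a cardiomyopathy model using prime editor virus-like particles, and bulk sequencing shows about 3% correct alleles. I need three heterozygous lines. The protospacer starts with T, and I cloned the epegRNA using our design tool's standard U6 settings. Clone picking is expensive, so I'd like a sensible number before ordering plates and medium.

Look at your guide plasmid before budgeting, because that 3% may be avoidably low. Standard U6 settings often put an extra G ahead of a spacer that starts with T. Sustained plasmid expression often tolerates this, but particles give cells one small pulse of editor, and the overhang seems to impair guide loading. At an affected target, you could end up picking roughly three to five times as many clones.

If your spacer is 21 nucleotides long, rebuild it as the genomic 20-mer beginning with T. Ideally, also make a 20-mer with G in place of T. Watch for a G hidden in the cloning overhang.

Prepare those particles alongside the old design, run replicated titrations at matched particle doses, and sequence around day three. Choose below saturation. The benefit is known from only a few sites, so don't count on it until you measure it.

Then use the winner's indel-free correct allele fraction, f. If alleles edit independently, three heterozygotes take about 3/[2f(1 − f)] clones on average, or about 50 at present. Pick extra, since editing can cluster within cells and some clones will fail.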